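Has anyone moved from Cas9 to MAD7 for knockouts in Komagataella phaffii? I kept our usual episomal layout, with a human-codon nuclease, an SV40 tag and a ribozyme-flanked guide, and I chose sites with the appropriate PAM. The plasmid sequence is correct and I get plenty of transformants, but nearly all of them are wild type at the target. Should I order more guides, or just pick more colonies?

Plates full of unedited transformants arise because selection requires only the plasmid marker, whereas mutation requires enough active nuclease in the nucleus. In this yeast, the SV40 signal that is adequate for Cas9 usually gives very little editing with MAD7. Fix that before buying guides or picking hundreds of colonies.

First, replace SV40 with the nuclear localization signal from K. phaffii Set7, in frame after the last MAD7 amino acid and followed by a stop codon.

Second, choose the coding sequence together with that signal. Human optimizations encoding the same protein can range from mediocre to excellent with Set7. Copy a validated version without vendor changes, or test several. The developer's E. coli-optimized gene is a reasonable fallback. Do not assume that host codons will help, because they can give no editing with Set7.

Third, target GUT1, check 40–70 random colonies for poor growth on glycerol, and sequence a few. This check matters because the evidence comes largely from one locus in one vector. Afterward, try several guides per gene, and expect MAD7 to remain less dependable than Cas9.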